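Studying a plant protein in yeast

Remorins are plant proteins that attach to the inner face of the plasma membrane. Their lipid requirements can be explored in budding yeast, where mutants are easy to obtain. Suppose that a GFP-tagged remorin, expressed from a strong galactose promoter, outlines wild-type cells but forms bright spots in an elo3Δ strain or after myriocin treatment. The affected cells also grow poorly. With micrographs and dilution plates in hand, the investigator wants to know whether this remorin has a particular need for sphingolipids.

The customary check is to show that soluble GFP is unaffected, but soluble GFP places almost no demand on membrane trafficking. When sphingolipid synthesis is disrupted, even harmless GFP with a plasma membrane anchor moves into puncta and can become toxic. This general effect can be as large as the one under study, so the essential control is an inert protein with the same destination.

1. Fuse the last nine residues of Ras2 or Ste18 to the extreme C terminus of GFP, where they can be lipidated. Make both if possible, because their delivery routes may differ.

2. Express the remorin, anchored GFP, soluble GFP and a binding-impaired remorin from the same vector and promoter.

3. In untreated wild-type cells, confirm that anchored GFP reaches the plasma membrane, leaves growth normal and is about as abundant as the remorin.

4. Expose every construct to every mutation and inhibitor. Choose doses at which soluble GFP cells grow well, starting low, since 1 µM myriocin can already have strong construct-dependent effects on galactose.

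5. Score puncta after about six hours of induction and growth after about three days. Keep the scores separate, because cells full of puncta may grow almost normally.

6. Divide perturbed growth by unperturbed growth for each construct, and compare the remorin's ratio with that of anchored GFP.

Similar responses indicate a general defect in handling membrane-targeted proteins, and the puncta then provide no evidence of lipid recognition. If the remorin responds more strongly, only the excess is a candidate for specificity. Without the anchored control, the report must say that any abundant membrane-targeted protein might do the same.

This approach rests on imaging and qualitative growth assays in overexpressing yeast, so conclusions about plants need their own controls in plant cells. Matching phenotypes also do not prove a shared mechanism, since the proteins attach to membranes differently.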